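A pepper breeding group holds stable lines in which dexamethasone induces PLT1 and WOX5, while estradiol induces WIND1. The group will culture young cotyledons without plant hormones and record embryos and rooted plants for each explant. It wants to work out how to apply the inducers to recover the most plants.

Plant yield equals embryos initiated multiplied by the fraction that mature. In tomato, dexamethasone throughout the medium makes the first term large, but globular arrest cancels the gain. Local delivery starts fewer embryos while permitting maturation, and it also works in pepper. Therefore, load 10 µl beads of calcium-gelled 1.6% alginate with 10 µM dexamethasone, including 1 µM estradiol for WIND1. Set them on the upper surfaces of cotyledons on inducer-free medium, and expect embryos in two to four weeks. The maturing fraction is unmeasured, so follow them through to rooting.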